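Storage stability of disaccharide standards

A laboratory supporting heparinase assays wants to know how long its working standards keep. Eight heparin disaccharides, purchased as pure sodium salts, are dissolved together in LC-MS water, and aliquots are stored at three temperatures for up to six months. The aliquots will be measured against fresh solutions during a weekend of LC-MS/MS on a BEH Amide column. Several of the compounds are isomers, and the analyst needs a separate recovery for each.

These solutions need only ordinary dilution. Bring the aliquots to room temperature, add the same amount of internal standard to each, and mix with an equal volume of acetonitrile in glass. Prepare the fresh references identically. Equilibrate the column, randomize the injections, and intersperse references to follow retention, peak width and resolution.

For each compound, percent recovery is 100 × stored response / fresh response, where response is analyte area divided by internal standard area at the same nominal concentration.

The preparation would differ if these disaccharides came from a digest containing calcium, whether from the enzyme buffer or a biological specimen. Such digests receive excess EDTA, normally 2.5 mM, once digestion ends. Limited experience suggests that the amide column otherwise soon loses its ability to separate isomers, with calcium the presumed cause. Here, however, pure sodium salts were dissolved in water, so neither source of calcium exists and EDTA is unnecessary. There is also no enzyme to inactivate or remove, so the analyst proceeds without heating or ultrafiltration.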